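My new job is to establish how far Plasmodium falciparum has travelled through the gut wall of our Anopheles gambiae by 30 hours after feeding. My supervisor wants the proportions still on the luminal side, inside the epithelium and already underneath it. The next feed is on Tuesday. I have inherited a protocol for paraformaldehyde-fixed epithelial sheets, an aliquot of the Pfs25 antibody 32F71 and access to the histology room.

Each dot on a sheet would come from antibody binding Pfs25 that has already been through fixative. That worries me, because 32F71 apparently cannot recognise ookinetes after paraformaldehyde. I could record nothing in all three compartments of a crowded gut, with perfect uninfected controls.

I can check this by splitting known infected bloodmeals and staining them fixed and unfixed, beside uninfected ones. Acetone smears would retain binding but lose the positions I need. Acetone-fixed sheets, staining before fixation and other clones would each need their own validation.

So I will book the microtome. I will collect guts with the blood still inside at 30 hours and cut complete, oriented series at 2 µm, allowing 300–400 sections each. After Giemsa staining, I will search at 400–1000×, tracing parasites between sections to avoid counting any twice. Each proportion will be that compartment's count divided by all parasites at the wall.

I will also reserve females for day 10. If my early preparations are blank and those females carry many oocysts, my detection has failed.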